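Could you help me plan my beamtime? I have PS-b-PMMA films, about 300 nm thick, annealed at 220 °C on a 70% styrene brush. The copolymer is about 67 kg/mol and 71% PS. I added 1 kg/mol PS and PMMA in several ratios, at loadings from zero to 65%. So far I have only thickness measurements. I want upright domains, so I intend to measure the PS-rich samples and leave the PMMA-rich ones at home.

Bring the PMMA-rich films, because they are your best candidates. Your brush stands neat cylinders upright, but at heavy loading you should expect horizontal cylinders and mostly vertical lamellae, potentially through the whole thickness.

1. Sort the films by total PS, (1 − h)f + hs. Here h is homopolymer loading, f is 0.71, and s is the PS fraction of the added mixture. Lamellae should appear below a threshold of 0.46–0.60, depending on the mixture. For example, h = 0.55 and s = 0.22 give 0.44.

2. Prioritize loadings of 0.5–0.6. Below about 0.2, expect poorly ordered, random cylinders. Disorder typically starts a little above 0.6, but nearer 0.5 with PMMA alone and 0.7 with PS-rich additions.

3. For each film, ask which homopolymer would be denied the substrate, how much there is, and whether the brush compensates. This matters most, because chain ends favor a wall and short chains probably accumulate there. Lying cylinders shut out PMMA but gain favorable PS contact with the brush. Flat lamellae would shut out far more PMMA homopolymer, so standing lamellae are favored.

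4. Measure each series from low loading upward to track the primary peak, q*. The brightest peak may be another reflection.

5. Assign horizontal cylinders when the dominant in-plane peak sits near (√3/2)q*, and do not report the apparent 15% period increase as swelling. Assign vertical lamellae when in-plane peaks occur at integer multiples of q* without a ring. A ring means random material, and flat lamellae may be concealed by the beamstop.

6. Image cross sections to see whether domains reach the brush. Hexagonal surface dots could be spheres.

The evidence comes from a single copolymer, brush and thickness, and enrichment has not been measured directly. If you change brushes, lengthen the homopolymers or make much thinner films, establish orientation again with that blend.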